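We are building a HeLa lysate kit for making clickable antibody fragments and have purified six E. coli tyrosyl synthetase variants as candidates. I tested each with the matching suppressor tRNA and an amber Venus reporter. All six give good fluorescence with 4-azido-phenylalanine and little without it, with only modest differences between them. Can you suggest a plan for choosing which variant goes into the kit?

Start by entering a seventh candidate, which is plain enzyme buffer with the full amounts of azide and tRNA. Your six variants might look alike because the lysate is doing the work. Tobacco extract appears able to charge this tRNA with this analogue, and the resulting signal also disappears without the amino acid. Support for that is limited and does not establish it in human extract, so test yours directly.

1. Run all seven in replicate, with an amber-free Venus reference and a template-free blank. Subtract the blank throughout.

2. Score each variant as (variant − buffer)/reference. Only those that repeatedly outperform buffer have shown activity. If buffer gives background, your existing comparison stands.

3. If every candidate, including buffer, approaches the reference, use less analogue or tRNA and titrate the enzymes upward from zero.

4. Confirm the winner's product by mass spectrometry, which identifies the residue but not the charging enzyme.

Any host contribution may be harmless in the finished kit, provided the azide appears only at the intended position.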